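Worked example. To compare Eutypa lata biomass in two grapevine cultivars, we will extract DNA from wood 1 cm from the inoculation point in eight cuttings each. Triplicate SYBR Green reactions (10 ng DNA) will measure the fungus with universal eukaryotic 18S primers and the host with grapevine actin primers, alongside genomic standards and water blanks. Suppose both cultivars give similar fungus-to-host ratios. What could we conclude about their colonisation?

We could conclude nothing about relative colonisation, because the supposed fungal assay also measures the grapevine.

Universal eukaryotic 18S primers amplify plant ribosomal genes, which occur in hundreds to thousands of copies per genome. Host DNA will usually dominate an extract of inoculated wood, and SYBR Green reports product from either source. The ratio is therefore largely grapevine 18S divided by grapevine actin, which could be similar in both cultivars despite very different infections. For illustration, if the fungus supplied 0.5% of the 18S copies in one cultivar and 5% in the other, that tenfold difference would shift the signal by only about 0.07 cycles, less than normal replicate scatter.

Standards made from pure fungal DNA would look fine and the water blanks would stay clean, so neither would expose the problem.

Rerun the extracts with Eutypa lata-specific primers, for example against its ITS or β-tubulin sequence, and confirm that uninoculated wood of each cultivar gives no product. Then normalise to actin and compare the eight cuttings per cultivar.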